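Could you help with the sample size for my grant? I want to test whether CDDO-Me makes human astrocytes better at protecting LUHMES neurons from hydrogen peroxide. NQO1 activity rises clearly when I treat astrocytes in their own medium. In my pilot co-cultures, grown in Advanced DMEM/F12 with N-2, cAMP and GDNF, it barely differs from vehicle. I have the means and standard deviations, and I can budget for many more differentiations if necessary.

That pilot cannot yet support a power calculation. Your neuronal medium can drive astrocytic Nrf2 up even without neurons, cAMP or GDNF, so the true induction by a Keap1-directed drug in co-culture may be nil. Spend the money on testing another base before extra differentiations or supplement omissions.

1. Culture astrocytes alone, with the pilot's density and schedule, in their own medium, your neuronal medium and Neurobasal/B-27.
2. Add vehicle or 10 nM CDDO-Me for about 30 hours, and keep NQO1 readings linear.
3. Look for vehicle activity above that in astrocyte medium, together with a treated-to-vehicle ratio near 1. Verify the rise using Nrf2 versus control siRNA.
4. Select a medium with an unshifted baseline and preserved induction. Neurobasal/B-27 is promising, but only on sparse astrocyte-only evidence with 20 mM added KCl.
5. Confirm differentiation and induction in co-culture, pilot the peroxide challenge there, and calculate sample size from that survival effect and variance.

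Your current medium might also inflate protection in vehicle wells, although that remains untested.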